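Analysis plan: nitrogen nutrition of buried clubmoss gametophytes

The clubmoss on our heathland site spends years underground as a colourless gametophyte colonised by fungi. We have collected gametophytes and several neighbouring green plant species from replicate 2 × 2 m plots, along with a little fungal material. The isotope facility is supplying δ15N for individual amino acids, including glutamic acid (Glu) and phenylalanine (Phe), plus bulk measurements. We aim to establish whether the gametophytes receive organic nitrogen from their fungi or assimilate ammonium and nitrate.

In plants that feed on fungi, Phe does not retain the δ15N of its source. It can lie roughly 10–20‰ above the fungus, while Glu hardly moves. Since the fungus has already raised Glu, the two increases cancel in the usual trophic position formula, TP = (Glu − Phe + 8.4)/7.6 + 1. A fungus-fed gametophyte could thus score about 1, like an autotroph. We will therefore analyse each amino acid separately.

1. We will use gametophytes of one young stage, dissect away colonised tissue, and keep reference tissues consistent, because age and lignification can shift both values by several per mil.
2. For Glu and for Phe, we will calculate ε = δ15N(gametophyte) − mean δ15N(autotrophs in that plot), and judge it against the spread among references.
3. We will calculate gametophyte minus fungus for both amino acids, using pure fungal tissue where possible and heavily colonised tissue as a rough substitute. Failing both, we will estimate fungal Glu as autotroph Glu + 6.5‰ and fungal Phe as autotroph Phe − 0.7‰, which adds no independent evidence.
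4. We will report support for fungal organic nitrogen uptake if both ε values are clearly positive and Phe rises more than Glu relative to the fungus. We will not require εPhe to exceed εGlu. Values near zero will count as no support, although inorganic uptake could dilute a real signal.
5. We will confirm that measured fungi have a TP of about 2–3, and compare our conclusion with bulk δ13C, δ15N and nitrogen concentration.

The expected pattern rests on sparse evidence from flowering plants, so its application to clubmosses is exploratory, and our own fungal measurements will be the main check. We will infer neither carbon transfer nor degree of dependence. Proof of nitrogen transfer would require a tracer experiment.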